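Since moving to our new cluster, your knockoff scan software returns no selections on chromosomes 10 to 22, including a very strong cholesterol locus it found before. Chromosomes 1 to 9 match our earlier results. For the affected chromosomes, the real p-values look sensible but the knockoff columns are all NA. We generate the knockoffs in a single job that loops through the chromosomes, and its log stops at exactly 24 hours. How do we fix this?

Your knockoff job almost certainly hit a 24-hour wall-time limit on the new cluster, probably during chromosome 10. The real p-values need only your original data, but without knockoffs the scan can't compute its selection statistic, so even a very strong locus goes unselected. On Slurm, confirm with `sacct -j JOBID --format=JobID,State,Elapsed,Timelimit,MaxRSS` and look for TIMEOUT.

Regenerate chromosomes 10 to 22 as a job array with one chromosome per task (`--array=10-22`). Nine larger chromosomes finished within a day, so expect roughly two hours or less each, and request eight hours with the same CPUs and memory. Keep the generation settings unchanged, and give each task its own recorded seed and output path. If arrays aren't available, submit separate jobs or restart the loop at chromosome 10 in a longer queue.

Before submitting, move aside any knockoff files and scan results for those chromosomes, since a truncated file or cached NA result could be mistaken for finished work. You can keep chromosomes 1 to 9 once you've checked that 9 is complete.

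Try chromosome 22 first as a quick test. Check that the knockoffs match the input in sample and variant counts and order, and that scanning them fills the knockoff columns. If those are still NA, check that the scan points to the new files, that compute nodes can read them, and that chromosome names and IDs match.

Then rescan the affected chromosomes and, if you use a genome-wide threshold, rerun the filter on all 22 together. The cholesterol locus should return, although borderline selections may change on any chromosome because the knockoffs are random and the threshold is shared. For future runs, submit the scan with `--dependency=afterok:ARRAY_JOBID` so it starts only after every knockoff task succeeds.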